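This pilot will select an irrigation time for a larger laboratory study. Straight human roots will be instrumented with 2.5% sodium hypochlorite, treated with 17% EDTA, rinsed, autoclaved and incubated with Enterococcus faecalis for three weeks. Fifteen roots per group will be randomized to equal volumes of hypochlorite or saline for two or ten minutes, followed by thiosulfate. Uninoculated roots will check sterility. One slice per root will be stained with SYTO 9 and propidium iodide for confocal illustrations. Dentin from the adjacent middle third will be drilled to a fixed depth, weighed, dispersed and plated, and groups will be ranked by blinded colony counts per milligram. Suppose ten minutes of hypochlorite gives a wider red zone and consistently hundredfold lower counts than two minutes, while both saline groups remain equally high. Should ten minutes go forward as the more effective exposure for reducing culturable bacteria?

A wider red zone tells me less than it seems to. Propidium iodide reports damaged membranes rather than an inability to grow, dentin can contribute background signal, and hypochlorite can alter the nucleic acids that both dyes bind. If the ranking rested on those images, I would be uneasy. Here they are only illustrations, and the decision rests on blinded colony counts, which directly measure the culturable bacteria in question.

Could those counts fall a hundredfold without greater killing during irrigation? Hypochlorite carried into the sample could keep working, but thiosulfate quenches it in both groups, and its own effect is shared by the saline controls. Longer irrigation might simply wash out more cells, yet volumes are equal and ten minutes of saline leaves as many as two. Residue from preparing the roots is no better an explanation, because every root had the same preparation and the high saline counts show that the infection took. The uninoculated roots will reveal any failure of sterility.

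I also have to consider the sampling, since roots differ in their tubules and in how deeply they become infected. Randomizing fifteen to each group makes a consistent hundredfold difference very unlikely to arise that way. Drilling the same region to a fixed depth and dividing by weight keeps the samples comparable, while drilling heat and incomplete dispersal should affect both exposures similarly. EDTA and autoclaving may make this dentin behave differently from a patient's, but the next study is also in the laboratory.

Some cells may survive deeper than the drill reaches, or remain alive without forming colonies. That would stop me from calling the roots sterile, but it does not weaken a comparison of culturable counts at the sampled depth. The result also makes chemical sense, since more time lets hypochlorite diffuse farther and react longer.

I find nothing that plausibly accounts for so large a difference except the exposure itself. I would take ten minutes forward, with high confidence and no additions to the pilot.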